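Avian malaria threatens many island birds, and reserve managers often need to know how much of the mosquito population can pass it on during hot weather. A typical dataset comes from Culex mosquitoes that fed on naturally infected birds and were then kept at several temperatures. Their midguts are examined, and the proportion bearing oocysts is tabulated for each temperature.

Such a table shows establishment only, and heat may also defeat infections later. In laboratory Anopheles gambiae carrying Plasmodium falciparum, progression from oocysts to gland sporozoites is almost universal at moderate temperatures but falls to roughly one mosquito in seven at 30 °C. That figure is tentative and cannot be transferred to bird parasites. Instead, examine Culex glands on successive days at each temperature until prevalence stops climbing. Divide this final level by oocyst prevalence to obtain the conversion probability, and model it against temperature separately from establishment and development speed.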